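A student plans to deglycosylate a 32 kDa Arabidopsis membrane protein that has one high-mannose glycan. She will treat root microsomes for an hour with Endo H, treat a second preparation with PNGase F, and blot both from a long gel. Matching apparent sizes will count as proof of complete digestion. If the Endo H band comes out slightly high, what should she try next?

Her criterion requires two chemically different end products to behave identically. Closeness in mass does not ensure this, because electrophoresis also senses shape, charge and the amount of SDS bound. Even a finished Endo H reaction leaves one GlcNAc, whereas PNGase F leaves none. She could mistake success for partial digestion and waste days on longer incubations.

That 0.2 kDa remnant can leave a membrane protein of about 34 kDa visibly above its PNGase F product, probably through effects besides mass. For her plant protein this is only a suspicion. She should split one preparation three ways and run untreated, Endo H and PNGase F portions consecutively, as thin, equally intense bands. Uncut protein will remain at the untreated height. A single Endo H band well below that, yet repeatedly just above its neighbour, would indicate complete digestion on a gel that resolves one sugar from none.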